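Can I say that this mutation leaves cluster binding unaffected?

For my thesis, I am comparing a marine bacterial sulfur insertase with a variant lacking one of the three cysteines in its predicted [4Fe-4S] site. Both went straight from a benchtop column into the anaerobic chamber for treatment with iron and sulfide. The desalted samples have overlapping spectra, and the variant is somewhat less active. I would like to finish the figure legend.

Not yet, because your spectra only show what the proteins bind after generous reloading. A variant can emerge from purification with about half the normal cluster signal and still catch up afterward.

Add a panel recorded directly off the column, matching air exposure, and report variant A410/A280 divided by wild-type A410/A280 at both stages. Test the three cysteines singly, in pairs and all together, looking for stepwise activity loss without unfolding. The triple is your candidate negative control. How widely this masking occurs is unknown, so check before claiming it.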